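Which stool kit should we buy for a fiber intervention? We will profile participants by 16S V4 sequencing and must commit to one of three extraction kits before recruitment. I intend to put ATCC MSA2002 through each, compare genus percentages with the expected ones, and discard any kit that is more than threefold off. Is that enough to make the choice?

MSA2002, in one lot if not more, produces far too many *Bacillus* reads across extraction methods and analysis pipelines. The calculated share is around 6%, yet some kits return over 30%. The same methods get each genus of the ZymoBiomics whole-cell mock within threefold, so your rule could throw out kits that perform well on other material.

The most useful change is to add a whole-cell mock from a different supplier.

First, extract both mocks twice with each kit. That makes twelve preparations, which should all receive the same PCR and analysis.

Next, work out expected shares from each lot certificate. Multiply each strain's cell abundance by its 16S copy number, divide by the total, and add up by genus.

Then compare observed and expected shares across all three kits before judging any one of them. A severe distortion common to all three takes that mock out of the ranking and goes in your report. Otherwise both mocks count.

If a *Bacillus* excess survives a check of your arithmetic, run calibrated *Bacillus* and total 16S qPCR on the extracts you already have, with primers outside V4. A ratio near expectation points to library PCR or analysis, which you should repair before ranking. A ratio that stays high for every kit means the excess is in the DNA. It could have come from the vial or from a bias the kits share, and either way you rank on the other mock.

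Don't soften the bead beating just to bring *Bacillus* down. Do chase missing genera, because the ATCC mix can reveal real gaps, such as poor amplification of *Cutibacterium acnes* by standard V4 primers.

This design doubles your mock extractions and hasn't been shown to pick a more accurate stool kit, so call the winner a working choice. Buy the Zymo mock as well, and let it decide if all three kits badly overshoot on ATCC's *Bacillus*.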